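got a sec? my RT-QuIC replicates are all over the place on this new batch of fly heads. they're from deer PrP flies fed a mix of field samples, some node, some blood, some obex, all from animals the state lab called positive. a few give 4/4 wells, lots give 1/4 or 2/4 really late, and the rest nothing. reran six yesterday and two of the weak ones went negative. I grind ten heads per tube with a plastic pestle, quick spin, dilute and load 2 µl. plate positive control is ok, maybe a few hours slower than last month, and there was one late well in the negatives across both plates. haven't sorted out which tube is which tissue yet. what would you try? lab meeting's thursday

My bet is seed levels near the detection limit, varying with the tissue fed. Decode the tubes first: strong obex, variable node and blank blood would fit. Infected blood can harm PrP flies without detectable seeding, so judge those groups by climbing and survival against uninfected-blood and non-PrP controls, treating calls as provisional.

- If tissue doesn't explain it, suspect uneven grinding or inhibition by head debris. Bead-homogenise, clear at about 2,000 g for two minutes, and aliquot to avoid refreezing.
- Run two strong, two weak and two negative obex or node samples at your usual dilution, 1:10 and 1:100, in quadruplicate. Improvement on dilution means inhibition, while fading means little seed.
- Include mock-fed heads and a positive control titration, since slower substrate could lose weak samples. Change batch if the endpoint has slipped.

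For Thursday, show positive wells by tissue using a fixed cutoff time, marking blood negatives as uninformative. Call unrepeated late wells inconclusive, given that one negative came up too.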